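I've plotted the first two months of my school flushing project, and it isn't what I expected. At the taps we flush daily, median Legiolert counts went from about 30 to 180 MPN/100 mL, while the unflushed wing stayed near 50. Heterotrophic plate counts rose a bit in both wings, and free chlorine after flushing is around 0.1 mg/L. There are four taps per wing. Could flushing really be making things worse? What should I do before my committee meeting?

Yes, it could, although your data don't establish that yet. At 0.1 mg/L free chlorine, flushing may deliver nutrients and oxygen with almost no disinfection. My first suspicion is that the flush is too short and only draws in old water from elsewhere in the building. It could also be loosening biofilm or pulling warm water through mixing valves. The plate count rise in both wings hints at a seasonal or supply change too.

Before the meeting, measure chlorine and temperature at the building entry, then every minute or two at a flushed tap for 20 to 30 minutes. Include total chlorine, since low free chlorine is normal with chloramine. If the residual climbs, flush until it approaches the entry value. If it's low at the entry, talk to the utility. If the cold water runs warm, check the mixing valves.

Plot each tap separately on a log scale, because two taps can drive a median of four. Also check that both wings were sampled the same way, and collect paired first-draw and flushed samples now, allowing seven days for results. High first draws alone implicate the fixtures.

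Other bacteria can also turn Legiolert wells positive, sometimes at just one tap. Before discarding each tray, test about five random positive wells, large and small, by L. pneumophila PCR under BSL-2 containment. If any fail, test the rest and recalculate the MPN from confirmed wells.

Present this as a preliminary finding from one wing per treatment, with unconfirmed counts labeled presumptive, and propose flushing to a residual target next. Tell the school's facilities lead now, and flush with little splashing while rooms are empty.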